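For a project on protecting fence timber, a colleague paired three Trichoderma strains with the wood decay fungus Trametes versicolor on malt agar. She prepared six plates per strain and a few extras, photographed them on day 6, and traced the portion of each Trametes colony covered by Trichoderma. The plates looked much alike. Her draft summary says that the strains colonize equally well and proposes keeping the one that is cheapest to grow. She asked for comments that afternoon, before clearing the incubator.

Collect the whole Trametes colony from every replicate plate and measure its Trichoderma DNA by absolute qPCR before calling the strains equal. The tracings establish only similar surface spread. One strain could have packed far more mycelium into that area, or entered along the agar under an apparently untouched mat.

1. Take all mycelium inside the Trametes outline, from the overlying Trichoderma to the bottom layer, and exclude growth outside it. This deserves the most care, because a light scrape leaves buried hyphae behind and a plug can miss an uneven invasion.
2. Note sporulation, then weigh, freeze and homogenize each collection separately. Extract DNA from a portion of known mass.
3. Choose Trichoderma-specific primers whose target has the same copy number in all three strains, preferably one per genome. Verify that pure Trametes DNA gives no signal.
4. Run tenfold dilutions of a known standard beside the samples and fit Cq = a + b × log10(copies). Efficiency, 10^(−1/b) − 1, should be about 90–110%. Test diluted extracts for inhibition.
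5. Convert each reading to N = 10^((Cq − a)/b). Multiply N by the dilution factor, by elution volume/template volume, and by harvest mass/extracted mass. Use this colony total, since Trichoderma's share of the DNA can rise merely because Trametes declines.
6. Compare log10 totals with one value per plate. Report each mean difference d as a 10^d-fold change with a confidence interval.

How much photographs miss depends on the host, and the evidence is too sparse to predict it for Trametes. She can check by cutting vertical sections through the contact zone on her extra plates and looking for thick or buried growth.

The revised summary should acknowledge that spores and dead cells also contain DNA. Even a clear winner would still need testing on wood before anyone claims that it prevents decay.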